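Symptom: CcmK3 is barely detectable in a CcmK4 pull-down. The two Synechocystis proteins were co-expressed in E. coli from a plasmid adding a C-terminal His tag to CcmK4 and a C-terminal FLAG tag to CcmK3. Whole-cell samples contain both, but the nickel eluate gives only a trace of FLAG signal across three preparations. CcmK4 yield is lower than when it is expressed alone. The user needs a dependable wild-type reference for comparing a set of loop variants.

The usual response is to keep both C-terminal tags, which CcmK proteins generally tolerate, and load more or expose longer. This leaves the faulty design in place. C-terminally tagged CcmK4 appears to undergo proteolysis, and same-end tags weaken this pair's signal, leaving little range for comparing variants.

Remedy:

1. Move His to the N-terminus of CcmK4 and leave FLAG on the C-terminus of CcmK3. This is the change that matters most. Exchanging His and FLAG at those termini also reveals association but recovers less protein.
2. Give each gene its own T7 promoter and terminator. Grow at 37°C and induce with 0.2 mM IPTG for three to four hours.
3. In parallel, co-express His-tagged and FLAG-tagged CcmK4 to show the signal from efficient mixing.
4. Check the eluates for intact, abundant bait. An aggregation-prone partner can reduce or abolish its recovery, and an eluate without bait says nothing about compatibility.
5. Blot for FLAG. Expect a clear band weaker than the control, because CcmK4 homo-hexamers accompany mixed hexamers that mostly contain just one CcmK3. Similar monomer masses mean the stained gel may show no doublet.
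6. Build the loop variants in this parent. To confirm a shared hexamer, isolate it by native mass spectrometry and dissociate it into monomers.

For other paralogs or species, first express each subunit alone with a tag at either end, checking solubility and extra bands. Retain insoluble subunits, since partners can rescue them. Then co-express all four position combinations beside the bait-with-bait control, and select for intact bait and the strongest partner signal.

This advice rests on qualitative E. coli blots, mostly with four-histidine tags. The size and mechanism of the same-end penalty are unknown, so include the old plasmid for comparison. Co-purification does not establish incorporation into native shells.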